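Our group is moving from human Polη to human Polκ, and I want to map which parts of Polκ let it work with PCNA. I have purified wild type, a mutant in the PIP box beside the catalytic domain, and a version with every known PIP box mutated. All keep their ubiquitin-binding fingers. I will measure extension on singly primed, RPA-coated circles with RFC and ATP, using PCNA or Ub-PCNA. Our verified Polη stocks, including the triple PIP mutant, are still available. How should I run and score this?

Allow for mutants doing worse with a clamp than without one. Human Polη lacking all three PIP boxes is inhibited by both PCNA and Ub-PCNA, apparently because the loaded ring obstructs the primer end. Its UBZ needs at least one PIP box to give stimulation. A scoring scheme running only from "unchanged" to "stimulated" could therefore label a good Polκ mutant as damaged.

1. **List the motifs each protein retains.** Polκ also depends on the box next to its catalytic domain, so predict lost PCNA stimulation when it is mutated. Treat actual inhibition as a possibility to test.

2. **Start from the Polη conditions.** Use 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, with 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. Keep the circular template, because PCNA can slide off linear DNA.

3. **Give every protein three lanes.** Run no clamp, PCNA and Ub-PCNA. Make the first strong enough to show a decrease, without saturating it.

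4. **Add controls with the same reagents.** Wild-type stimulation confirms loading. Your Polη triple mutant should show that these conditions can reveal inhibition.

5. **Calculate ratios.** Measure the fraction of primers extended beyond a fixed length, and divide each clamp value by that protein's no-clamp value.

6. **Assess enzyme quality separately.** Compare no-clamp activity with reference Polκ. Normal basal activity with ratios below one is no ground for rejection.

7. **Follow up each pattern.** For a decrease, omit RFC to see whether it depends on loading. For equal lanes, check loading and saturation before accepting the result. If the mutant lacking all boxes is stimulated, check identity and contamination first.

8. **Repeat with independent preparations.** The Polη evidence is qualitative and the obstruction is inferred, so derive Polκ limits yourself. Test any claims about cells separately.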